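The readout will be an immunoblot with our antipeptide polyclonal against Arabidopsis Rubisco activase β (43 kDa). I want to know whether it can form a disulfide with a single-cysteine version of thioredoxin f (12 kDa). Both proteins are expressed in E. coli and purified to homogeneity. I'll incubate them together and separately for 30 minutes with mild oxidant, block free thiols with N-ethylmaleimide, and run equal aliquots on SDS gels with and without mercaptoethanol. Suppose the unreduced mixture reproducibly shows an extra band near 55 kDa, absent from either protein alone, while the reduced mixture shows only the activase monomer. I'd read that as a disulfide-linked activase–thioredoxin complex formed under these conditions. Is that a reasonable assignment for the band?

For this assignment to hold, the band must contain activase, contain thioredoxin, and depend on a disulfide formed during the incubation.

The antibody speaks to the first point. Could it be cross-reacting with thioredoxin? The thioredoxin-only lane would reveal that, and a single cysteine allows only a covalent dimer of about 24 kDa. Seeing just activase after reduction is also right, because the released thioredoxin should be invisible on this blot.

Thioredoxin's presence is inferred, so that is the point I should press hardest. The mass fits, as 43 plus 12 gives 55 kDa, whereas an activase dimer should run near 86 kDa. Could thioredoxin have induced an internal disulfide in activase? Such bonds usually compact a denatured chain and speed its migration, making an apparent gain of exactly one thioredoxin a strained explanation. A bacterial partner is hard to sustain with homogeneous proteins and no such band in either separate incubation.

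The name of the isoform gives me pause, because β lacks the C-terminal extension carrying the regulatory cysteines of α. But it has other cysteines, and a mixed disulfide needs only one to be accessible. That would matter for a claim about physiological regulation, but the claim here is only that a bond can form under mild oxidation.

Could the link arise during sample preparation? N-ethylmaleimide blocks free thiols beforehand, guarding against new bonds and exchange. A noncovalent complex should come apart in SDS, and a covalent link other than a disulfide would generally survive mercaptoethanol. Survival in SDS together with loss on reduction is what I expect of a disulfide.

None of these alternatives fits the pattern as well as the proposed one. I would run the experiment as planned and assign that band to a disulfide-linked activase–thioredoxin complex, most likely 1:1, formed under these conditions.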